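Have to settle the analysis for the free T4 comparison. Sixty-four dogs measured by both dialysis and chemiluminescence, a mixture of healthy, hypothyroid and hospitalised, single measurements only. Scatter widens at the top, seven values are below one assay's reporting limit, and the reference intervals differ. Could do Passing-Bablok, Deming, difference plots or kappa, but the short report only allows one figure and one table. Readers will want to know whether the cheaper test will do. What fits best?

Use a difference plot as the figure and a classification table, because whether the cheaper test will do depends on whether it changes diagnoses.

Plot the chemiluminescence to dialysis ratio against the geometric mean on log axes, which should handle the widening scatter. Show bias and 95% limits of agreement with confidence intervals, using different symbols for the three groups.

In the table, cross-classify results as low or not low by each assay's own reference interval, split by clinical group, since hospitalised dogs may disagree most. Count the seven unquantifiable values as low here, but omit them from the plot and say so.

If you have total T4, list sick dogs with low values separately. Dialysis can also read low in these without hypothyroidism. How often varies between laboratories, so check against recovery results before calling either assay wrong.

Decide what disagreement is acceptable before calculating it. Passing-Bablok can take one sentence if the ratio changes with concentration. Skip Deming and kappa.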